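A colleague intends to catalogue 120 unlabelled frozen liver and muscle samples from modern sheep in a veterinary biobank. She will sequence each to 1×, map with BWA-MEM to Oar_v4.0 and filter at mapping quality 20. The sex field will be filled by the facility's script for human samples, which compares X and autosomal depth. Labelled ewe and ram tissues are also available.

The pairing of Oar_v4.0 with that filter stands out. It puts relative X depth around 0.75 for ewes and slightly above 0.4 for rams, so a script demanding the customary 0.80 can leave ordinary female tissues unsexed.

She should process several labelled tissues of each sex and plot them with the unknowns. If they sit this low, a sensible opening rule is female for a 95% confidence interval wholly above 0.65, male for one wholly below 0.50, and otherwise undetermined. Cataloguing should proceed once that rule reproduces the labels.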